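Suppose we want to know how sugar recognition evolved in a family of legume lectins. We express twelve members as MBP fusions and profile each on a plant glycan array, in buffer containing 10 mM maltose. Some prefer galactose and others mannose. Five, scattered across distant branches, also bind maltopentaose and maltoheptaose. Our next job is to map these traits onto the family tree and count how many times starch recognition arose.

Before counting origins, ask what all twelve proteins share. They carry MBP, a maltodextrin receptor. You may think the maltose dealt with it, being ten thousand times its Kd. But longer printed chains grip MBP more tightly, probably with help from avidity, and can stay lit. Differences in protein concentration or clustering could then scatter an apparent trait across your tree, and you would infer convergent evolution from a purification tag.

So collect the profiles again with maltotriose, a roughly sixfold tighter competitor. Give each fusion fifteen minutes in 10 mM maltotriose, maintain that through binding and detection, and wash with 1 mM throughout.

This recipe has had little validation, so run MBP alone at the same molarity, using the same antibody, which must recognize the ligand-bound tag. Its starch signals should show without competitor and disappear with it. Score only glycans positive in every replicate and absent from that blocked control.

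Now map the galactose and mannose traits. Code blank starch spots as unknown, because maltotriose can suppress real glucan binding. To count origins of starch recognition, you need retagged or untagged proteins.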